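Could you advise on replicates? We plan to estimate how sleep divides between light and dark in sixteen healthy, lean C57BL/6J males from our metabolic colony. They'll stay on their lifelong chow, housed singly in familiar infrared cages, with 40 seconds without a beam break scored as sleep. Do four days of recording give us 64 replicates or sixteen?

Replication only helps if the score is sound, and yours is an indirect one, calibrated on a particular sort of animal. Applied to another sort, such scores can flatten real differences. In obese mice, this one can lose the excess sleep seen by EEG, as can cutoffs of 20, 30 and 50 seconds. But healthy lean mice on an unchanged diet are just where it works, agreeing with EEG about 90% of the time.

So keep your scoring, and count sixteen replicates, because days from one mouse aren't independent. Average each animal's light-phase and dark-phase sleep over the four days, take the difference within each mouse, and report the mean difference with its confidence interval.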